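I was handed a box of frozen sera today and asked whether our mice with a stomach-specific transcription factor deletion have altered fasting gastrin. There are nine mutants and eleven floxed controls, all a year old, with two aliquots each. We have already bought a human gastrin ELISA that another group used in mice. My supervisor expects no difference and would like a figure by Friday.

Even mice with established high gastrin can read as normal in a published human kit. The evidence is thin, so ours may be fine, but I need to check before believing a flat result.

I'll request sera from four acid-deficient mutants and four matched normals and read their wells first. I'll include spikes and dilutions too, though neither proves that the antibodies see mouse gastrin. If the known elevation disappears or shrinks badly, I'll call the plate uninformative and send the unthawed aliquots for a radioimmunoassay validated in mice.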